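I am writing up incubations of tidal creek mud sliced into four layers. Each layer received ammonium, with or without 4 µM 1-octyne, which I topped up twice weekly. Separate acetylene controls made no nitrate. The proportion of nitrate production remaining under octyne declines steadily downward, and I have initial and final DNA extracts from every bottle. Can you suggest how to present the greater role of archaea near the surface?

Your gradient may show where octyne worked least well, since that dose can leave much bacterial activity in mud despite top-ups. Before writing, measure bacterial and archaeal amoA in those extracts. A bacterial increase accompanying nitrate production under octyne means the block was partial. If you see one, fit nitrate and cell growth across all treatments, giving every layer its own residual bacterial activity, and calculate shares from the inhibitor-free rates. Claim an archaeal trend only if it survives. Without that check, call it octyne-resistant nitrification and acknowledge possible bacterial contributions.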